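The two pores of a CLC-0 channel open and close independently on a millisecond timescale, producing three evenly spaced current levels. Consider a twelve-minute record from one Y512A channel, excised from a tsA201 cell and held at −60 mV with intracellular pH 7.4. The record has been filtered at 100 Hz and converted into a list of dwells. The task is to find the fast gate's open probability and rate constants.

Discard every zero-current event longer than about five fast closed-time constants before calculating anything. To find that constant, τ₀, plot the number of zero-current dwells outlasting each duration on a logarithmic vertical axis and fit the early straight stretch. Expect about 10 ms, giving a limit near 50 ms. Each rejected event takes its full duration and its two transitions with it.

This is necessary because the slow gate, which shuts both pores together, still closes roughly once a second in Y512A. Closures shorter than 200 ms look much like fast ones, and keeping them depresses both open probability and opening rate.

Let Tᵢ be the remaining time with i pores open and Nᵢⱼ the transition counts. Then Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), the opening rate is (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is (N₂₁ + N₁₀)/(2T₂ + T₁). The briefest slow closures escape any cutoff, so confirm that occupancies match (1−Po)², 2Po(1−Po) and Po².

C212S is a much cleaner background, although the evidence covers limited conditions. Check either mutant by viewing a copy filtered at 5 Hz.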